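Dear student,

Heating serum before cell culture is meant to disable its complement proteins. It also reduces the complex between the signalling protein Wnt3a and its serum carrier, afamin, probably by damaging the carrier. Wnt remains in the medium, mostly in large assemblies, so nothing seems missing. A customary temperature step can change a mixture selectively, which brings me to your proposal.

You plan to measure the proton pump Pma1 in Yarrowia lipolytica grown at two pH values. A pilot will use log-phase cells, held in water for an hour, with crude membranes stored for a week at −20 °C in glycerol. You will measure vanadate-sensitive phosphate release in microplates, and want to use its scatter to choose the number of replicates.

You too would be studying whatever withstands a temperature treatment, and the sturdier components tend to take over. Your freezer stands where the warm bath did, and the pump may be the casualty while other ATPases persist. You could end up calculating how many replicates it takes to measure those.

Crude baker's yeast membranes lose about half their Pma1 activity in frozen storage, glycerol notwithstanding. Glucose starvation separately costs about 80%, which the serum story couldn't have told you. After both, all the vanadate-sensitive activity can be oligomycin-sensitive background. For Yarrowia this is only a suspicion, so let the pilot test it.

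Harvest straight from glucose medium and assay that day, then repeat on a portion stored for a week. Each time, subtract the rate with 400 µM vanadate from the rate with 40 µM oligomycin. Base your replicate number on that difference in independent fresh preparations.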